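A hasty reader, seeing feeble neutrophils in cattle blood refrigerated all day, would blame the cow. Yet these white cells start dying within hours, even when chilled, so the result partly describes their time in the tube.

Likewise, short by-products in a DNA preparation needn't come from the copying step. When the mixture is cooled to digest spare primers, the polymerase Dpo4 can extend them into dimers. Both samples keep changing during handling.

**Exercise.**

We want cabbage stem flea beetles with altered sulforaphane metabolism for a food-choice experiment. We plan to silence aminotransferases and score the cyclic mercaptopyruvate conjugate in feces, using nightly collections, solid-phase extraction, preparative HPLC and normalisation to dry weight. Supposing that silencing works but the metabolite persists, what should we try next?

**Solution.** The targets rest on a compound seen only after lengthy handling, when early forms can dwindle and later ones accumulate. Here a 4-amino analogue disappears, like the living neutrophils, and spontaneously becomes the mercaptopyruvate conjugate, which grows like the dimers. Unlike them, it needs no enzyme, so removing protein won't help.

Isolating this conjugate therefore doesn't establish transamination. Before silencing more genes, run LC-MS on fresh crude extract, seeking an earlier peak at m/z 295.025 as well as the conjugate at 296.009, in negative mode. Then feed sulforaphane conjugated to [¹³C₃,¹⁵N]cysteine. If the earlier compound gains four daltons, it retains the nitrogen that transamination would remove, and enzymes that oxidise amino groups become your next targets.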